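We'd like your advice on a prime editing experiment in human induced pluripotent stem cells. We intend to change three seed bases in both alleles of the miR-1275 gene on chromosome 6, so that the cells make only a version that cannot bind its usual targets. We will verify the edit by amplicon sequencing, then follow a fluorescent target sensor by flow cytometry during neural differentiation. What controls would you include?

Your most important control is a direct test that the original mature sequence has disappeared. Amplicon sequencing cannot show this, because miR-1275 also matches a transcribed part of the ribosomal DNA repeat. Older assemblies leave out most of those repeats, and your edit will leave hundreds of copies untouched.

Before editing, look up the mature sequence, without its hairpin flanks, in a telomere-to-telomere assembly. Record the matches as candidates, since transcription there does not establish mature RNA production.

After editing, sequence small RNAs from confirmed clones and parental cells. Make sure that size selection and trimming retain 17-nucleotide reads. Count original and edited sequences before any multimapper or ribosomal filtering, normalise to spike-ins, and run a synthetic pool without miR-1275 to define background.

Divide the clone's background-corrected level of the original sequence by the parental level to estimate the share from other sources. A value near zero supports your design. A substantial value means that continued sensor repression could reflect unedited RNA.

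The evidence from different labs is divided, and chromosome 6 may be the real source in your cells. Check at each differentiation stage you plan to interpret.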